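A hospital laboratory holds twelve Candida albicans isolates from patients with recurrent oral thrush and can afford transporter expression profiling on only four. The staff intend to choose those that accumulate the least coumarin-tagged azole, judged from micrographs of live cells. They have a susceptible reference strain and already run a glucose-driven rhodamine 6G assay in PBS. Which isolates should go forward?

The shortlist depends on the medium in which the cells meet the probe. In PBS, with or without glucose, even susceptible C. albicans can stay dark with a coumarin azole, so reusing the rhodamine conditions could select four isolates on noise.

Label in rich medium instead. Dilute overnight cultures 1:50 into YPAD, shake for two hours at 30 °C, and add probe straight to the cultures, initially at 1 µM for two hours. Only then wash and mount in PBS. Use a time course to place the comparison before any late surge in brightness, since the probe is an active antifungal that can increase its own entry. Membrane damage is the probable cause, although this is unproven.

Accept a run only if the susceptible reference is labeled. Subtract mean background from mean cell intensity in each image, average over independent experiments, and shortlist the dimmest isolates. Before paying for profiling, confirm that these candidates, once starved and loaded with rhodamine, lose it when given glucose. Determine minimum inhibitory concentrations as well, because a brightness ranking is not a resistance ranking.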